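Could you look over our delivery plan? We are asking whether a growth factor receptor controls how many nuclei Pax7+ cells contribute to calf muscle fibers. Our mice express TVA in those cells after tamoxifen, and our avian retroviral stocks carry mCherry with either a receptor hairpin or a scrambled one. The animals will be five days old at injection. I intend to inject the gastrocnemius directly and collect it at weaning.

Go ahead with local injection, matched scrambled littermates and a knockdown check. At five days, many Pax7+ cells are dividing, which suits RCAS.

Needle damage would undermine a test of adult quiescence. For that, repeated tail-vein doses of concentrated RCAS can label enough cells without injury. Increased MyoD and red fibers then signal activation against three-week controls that are above 95% Pax7+ and below 5% MyoD+. Experience elsewhere is mixed, so you would pilot that labeling first.

Your question concerns growing muscle, so you have no resting state to preserve.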